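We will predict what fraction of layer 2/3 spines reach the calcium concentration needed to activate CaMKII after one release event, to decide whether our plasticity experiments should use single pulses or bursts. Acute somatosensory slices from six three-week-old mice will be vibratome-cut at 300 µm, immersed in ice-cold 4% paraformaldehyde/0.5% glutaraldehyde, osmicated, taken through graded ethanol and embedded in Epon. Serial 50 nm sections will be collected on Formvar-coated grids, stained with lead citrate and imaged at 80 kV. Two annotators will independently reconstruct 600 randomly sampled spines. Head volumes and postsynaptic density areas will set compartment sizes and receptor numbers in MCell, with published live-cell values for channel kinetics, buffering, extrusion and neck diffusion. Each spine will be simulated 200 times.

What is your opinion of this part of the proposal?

Your prediction depends on absolute concentrations, so the scales matter. A spine head of roughly 0.05 femtolitres holds only about 30 free calcium ions at 1 µM, and one release opens just a few NMDA receptors. Fluctuations will be large, but MCell handles them, and 200 runs should suffice. Sections of 50 nm sample a typical head about nine times, which is adequate. Distorted necks matter little because your neck diffusion comes from live cells.

Head dimensions have no such protection. Fixative takes minutes or longer to stabilise the middle of a 300 µm slice, whereas cooling takes about a second, so living spines can retract or change shape before they are fixed. Dehydration may then shrink them. As a rough illustration, 15% linear shrinkage removes 39% of volume and 28% of area. Because area sets receptor number, the errors partly cancel, leaving calcium about 18% too high, or more if the densities shrink less than the heads, though labs report mixed results on whether, and how selectively, heads shrink. That could move many spines across a sharp threshold.

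Timing is potentially the larger problem. Calcium after one release lasts roughly tens to a hundred milliseconds, while activation thresholds generally describe equilibrium with ample calmodulin. In a spine, calmodulin's fast lobe releases calcium within milliseconds, its slow lobe may load incompletely, and neurogranin restricts its availability. Roughly 100 µM of CaMKII subunits may therefore compete for a few micromolar or less of loaded calmodulin. A brief peak can cross your threshold while activating little kinase, whereas bursts allow activation to accumulate.

I am fairly confident that the proposal risks overstating what single pulses achieve, though unsure by how much. I would keep the reconstruction with two changes. First, compare single pulses and bursts by simulated CaMKII activation, with finite calmodulin and explicit binding kinetics. Second, calibrate head volumes against live measurements from matched slices, carrying the remaining uncertainty into that comparison.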